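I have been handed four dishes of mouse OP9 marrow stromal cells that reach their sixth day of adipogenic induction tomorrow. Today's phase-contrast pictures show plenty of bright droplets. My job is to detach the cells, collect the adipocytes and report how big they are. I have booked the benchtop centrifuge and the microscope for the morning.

My instinct is to skim the tube, but there may be nothing to skim. Day-six OP9 adipocytes should be in the pellet, mixed with every earlier stage. I expect diameters of about 7–40 µm there, with many above 35 µm. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can yield floating adipocytes, and nobody knows why cultures differ, so I will discard nothing unexamined.

I will save a well-mixed, unspun aliquot, spin the remainder gently, and inspect the surface, supernatant and pellet for nucleated, lipid-rich cells. Because the evidence for pelleting is only qualitative, I will compare pellet counts and diameters with the aliquot, especially above 30 µm. If large cells are missing, I will search higher in the tube and look for free oil, which suggests rupture.

Small cells can stain for lipid too, so I will score maturity from diameter and droplet appearance together. Should a floating layer form, I will harvest and wash it. Purifying pelleted adipocytes, or selecting particular diameters, will take gentle separation by size.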